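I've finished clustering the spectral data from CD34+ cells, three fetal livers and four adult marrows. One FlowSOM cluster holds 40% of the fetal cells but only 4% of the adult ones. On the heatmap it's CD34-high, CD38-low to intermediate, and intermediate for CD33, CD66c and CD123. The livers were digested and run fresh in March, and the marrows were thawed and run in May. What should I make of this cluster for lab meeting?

I'd present it as a candidate population that you can't yet distinguish from a batch effect. Tissue source, digestion, freezing and run date all change together, so the tenfold difference can't be assigned to fetal biology. Intermediate expression of several markers is also typical of autofluorescence, unmixing error or a mixed cluster.

The staining could well be real, but don't label the cluster myeloid. CD33 and CD66c are both broadly expressed on second-trimester fetal liver CD34+ cells, so they don't establish commitment there, and this cluster could include stem and multipotent cells.

Before the meeting, I'd check these in order:

1. Look at unstained cells from each tissue, unmixed like their samples. If fetal cells of similar scatter are already intermediate for CD33, CD66c and CD123, redo the unmixing with tissue-matched autofluorescence extraction and recluster.

2. Backgate the cluster on ordinary plots. Tight diagonals suggest autofluorescence or unmixing error, while separate subsets mean the heatmap medians are hiding a mixture. Check viability and doublets too.

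3. Plot its frequency for each donor, since one liver can dominate a pooled result.

4. Compare March and May reference controls and negative populations, then inspect neighboring clusters. If the adult cells sit just next door, a small intensity shift may have split one population. See whether the difference survives merging them or manual gating with CD34, CD38 and, if included, CD45RA and CD90. Overlay CD33 and CD66c on each donor's most primitive gate to see whether those cells carry them too.

Avoid relying on batch correction here, because without a shared reference sample it can erase the biology along with the artifact.

The deciding experiment is to thaw, stain and run fetal and adult cells together, ideally three or more donors each, with one cocktail, Fc block, unstained controls for each tissue and FMOs for those three markers. Mock-digest part of one marrow to test the enzymes, and compare one liver fresh and frozen if you can. If the cluster persists, sort it for colony assays before naming it.

For the slide, show the seven donor points and the backgating, and call it "a CD34-high cluster enriched in the fetal samples, pending a matched run."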